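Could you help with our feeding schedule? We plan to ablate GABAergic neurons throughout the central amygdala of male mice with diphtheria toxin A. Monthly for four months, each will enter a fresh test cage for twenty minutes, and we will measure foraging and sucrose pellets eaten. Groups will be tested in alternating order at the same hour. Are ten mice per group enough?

Time of day often confounds feeding, but your fixed hour and alternating order cover that.

Before counting mice, notice that you are removing inhibition permanently and reading inactivity as disinterest. Unrestrained circuits can develop seizures, which interrupt whatever an animal is doing. Your mice could lose foraging time to attacks and recovery, and you would report a declining appetite.

This ablation can make mice epileptic within one to two months, probably by disinhibiting the posterior basolateral amygdala, and fresh cages appear to provoke seizures. Expect most to be affected by your second session. The evidence is thin, but more than a third may die by the fourth.

Extra mice won't remove that bias. Agree on humane endpoints, and run an earlier pilot with synchronized video-EEG in both groups, covering home-cage days, transfers and feeding tests. Choose your numbers from the variation with and without ictal and postictal time. Keep EEG in every session, since early testing isn't known to be seizure-free.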